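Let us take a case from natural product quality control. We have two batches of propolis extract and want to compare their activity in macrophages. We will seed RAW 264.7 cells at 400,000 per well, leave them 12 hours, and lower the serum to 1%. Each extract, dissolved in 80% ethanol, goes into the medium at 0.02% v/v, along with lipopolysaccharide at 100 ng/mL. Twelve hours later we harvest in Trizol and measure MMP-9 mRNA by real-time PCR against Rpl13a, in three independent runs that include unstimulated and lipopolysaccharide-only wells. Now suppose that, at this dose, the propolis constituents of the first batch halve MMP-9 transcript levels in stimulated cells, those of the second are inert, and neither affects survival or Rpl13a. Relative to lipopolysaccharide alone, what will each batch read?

We expect the first batch to read about 0.5 relative to lipopolysaccharide alone, and the second about 1.0. With efficient amplification and steady Rpl13a, these correspond to ΔΔCt values of roughly +1 and zero.

We might hesitate because the extract wells receive ethanol and the lipopolysaccharide-only wells do not. Ethanol can dampen macrophage responses, and if it did so here, the inert batch would look active and the active one stronger than it is. But 0.02% of an 80% solution gives only 0.016% ethanol, or roughly 3 mM. Appreciable suppression of the lipopolysaccharide response generally takes tens of millimolar or more, so we are about an order of magnitude short, and any effect should be lost in ordinary variation between runs. Both batches also carry the same amount, so the solvent cannot account for a difference between them.

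Our first expectation therefore holds. The first batch will show about half the MMP-9 mRNA of lipopolysaccharide alone, and the second will be indistinguishable from that control.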